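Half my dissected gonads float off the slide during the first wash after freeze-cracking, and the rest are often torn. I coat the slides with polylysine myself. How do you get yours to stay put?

I'd suspect the coating first, and too much coverslip pressure for the tearing. Wash slides in ethanol, dry them, and cover the working area with fresh 0.1% high molecular weight poly-L-lysine for five to ten minutes. Drain, dry at 60°C for about half an hour, and use them within a day or two. If the solution won't wet the glass evenly, clean it again.

Next, check what is in the drop. Bacteria and detergent both interfere with sticking, so let the worms crawl on an unseeded plate first, and keep Tween at 0.1% or leave it out. Cut just behind the pharynx so that the gonad comes fully out and can lie flat.

Dissect 15 to 20 worms on a coverslip, add fixative if you use it, and draw off liquid until about 10 to 15 µl remains for a 22 mm square. Lower the coated slide onto it and wick gently from the edge under the dissecting scope until the gonads just flatten. Too much liquid keeps them off the glass, while too little crushes them. Avoid any sideways movement.

Freeze on a metal block prechilled in dry ice for at least ten minutes, or in liquid nitrogen. Flick the coverslip off in one movement with a razor under a corner, and put the slide straight into methanol at -20°C, since cracking after any thawing tears tissue. Wash by lowering slides into filled Coplin jars, without pouring or shaking.

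To find the weak step, run a few of your slides beside commercial adhesive ones, such as Superfrost Plus, and inspect before freezing and after the first wash. If only yours lose gonads, it's the coating. If both do, reduce the volume and keep formaldehyde fixation before freezing to about five minutes, because heavily fixed tissue sticks poorly.

Should losses continue, fix and stain in suspension in low-binding tubes with 0.1% Tween in the washes, and mount at the end.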